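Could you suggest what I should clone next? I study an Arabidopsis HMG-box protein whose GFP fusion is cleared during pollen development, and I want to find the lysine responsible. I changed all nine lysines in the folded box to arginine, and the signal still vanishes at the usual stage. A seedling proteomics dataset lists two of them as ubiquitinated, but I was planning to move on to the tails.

Stay with the box for now. One of those substitutions might stabilize your protein alone while the other eight cancel its effect, perhaps by loosening the fold. Starting from wild type, change the two ubiquitinated lysines separately and together. Seedling evidence is good enough for choosing them. Score persistence in stage-matched pollen across independent lines.

Also compare every mutant's brightness with wild type before clearance starts. If your existing mutant is already dim, its disappearance says little, though normal brightness would not rule out masking. How often masking happens is unknown, and these three constructs test for it directly.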